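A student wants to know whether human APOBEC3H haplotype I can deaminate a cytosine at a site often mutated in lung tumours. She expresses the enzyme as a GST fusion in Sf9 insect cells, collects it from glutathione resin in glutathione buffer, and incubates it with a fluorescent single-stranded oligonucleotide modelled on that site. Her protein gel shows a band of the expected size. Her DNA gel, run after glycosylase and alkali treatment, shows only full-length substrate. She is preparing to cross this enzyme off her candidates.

**1. How can a good protein band and a blank assay arise together?**

A stain detects protein whether or not it works, whereas the short DNA band appears only if cytosine has become uracil. This particular fusion can be active on glutathione resin and lose all detectable activity when eluted. Her blank lane is therefore no reason to reject the candidate. The cause of the loss is unknown, so she cannot count on faster elution or RNase to fix it.

**2. How should she repeat the experiment?**

She should leave the enzyme on the beads and assay it straight after capture, since even bound enzyme fades at 4°C. These conditions are a starting point:

- Wash fresh resin in cold PBS with 250 mM NaCl, first with 1% Triton X-100 and then without.
- Make a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.
- At once, pipette 18 µL portions with a wide-bore tip, remixing between tubes.
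- Add 2 µL of 1 µM fluorescent substrate. Alongside her tumour site, she should test a standard oligonucleotide whose only cytosine follows thymine.
- Keep the beads suspended for two hours at 37°C.
- Pellet them, treat the supernatant with uracil DNA glycosylase and then alkali, and run a denaturing gel.

After background subtraction, the fraction deaminated is product/(product + remaining substrate).

**3. What would make the new answer convincing?**

Beads carrying the E56A catalytic mutant and reactions without glycosylase should yield no product. A uracil-containing oligonucleotide incubated with beads should be recovered and cut. Faint signal calls for more or fresher beads and a parallel tube with RNase A, because RNA can inhibit the enzyme.

The elution loss is an unquantified observation for one construct. She can check it by comparing equal protein amounts of beads and eluate from one batch. Activity confined to the beads would implicate elution.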